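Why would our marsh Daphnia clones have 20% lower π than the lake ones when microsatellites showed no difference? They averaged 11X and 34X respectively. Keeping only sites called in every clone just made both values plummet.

My best bet is depth, since heterozygotes are more often missed or filtered out at 11X. Requiring calls in every clone probably caused the plummet, because variable sites tend to fail most often, leaving conserved, reference-like sequence. Drop that filter, then check three things.

1. Missing sites may be counted as invariant, as in VCFtools --window-pi. That penalizes the patchier marsh data, and stricter filtering lowers both values. Make an all-sites VCF, apply the same depth filters to variant and invariant sites, and use pixy. If π still falls as you require more clones, that filter is selectively removing variation.
2. Heterozygotes may be undercalled. Downsample the lake BAMs to 11X and recall everything together. If the gap closes, it was technical, so report matched-depth estimates as relative diversity, or use ANGSD.
3. Repeated genotypes may be lowering marsh π. Check pairwise distances and rerun with one clone per lineage.

A gap that survives all three is probably real, as a few fast-mutating microsatellites can easily miss a 20% difference.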